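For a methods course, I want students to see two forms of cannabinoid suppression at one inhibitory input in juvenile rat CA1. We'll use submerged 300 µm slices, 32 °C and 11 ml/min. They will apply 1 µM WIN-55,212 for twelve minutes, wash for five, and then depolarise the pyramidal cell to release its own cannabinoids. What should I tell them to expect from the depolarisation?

As written, expect a disappointingly small effect. You are asking one pathway to respond twice, which works only if the first stimulus has gone. Compounds that favour lipid over water can stay active well after the bath is changed, probably because a reservoir forms in the tissue during exposure.

After twelve minutes of WIN, the input will still be suppressed through the receptors that the cell's own cannabinoids use. Depolarisation will have little left to remove, and students may decide that the cell releases none. An antagonist won't rescue the demonstration, since it would block the second response too.

They only need to see that the input is sensitive, and WIN can be reversible if you settle for that. Have them switch back to plain solution after two minutes at 1 µM, keeping your fast flow and temperature. Averaged sweeps should show a fall of around 40%, varying considerably between inputs, and then recovery over about five minutes. Rehearse it on your rig, since the supporting evidence is slim. Let them depolarise only when the amplitude is steady within its starting range.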